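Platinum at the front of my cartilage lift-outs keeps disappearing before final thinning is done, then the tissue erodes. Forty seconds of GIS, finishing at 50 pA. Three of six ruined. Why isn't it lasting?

Most likely the coat is too thin on the edge that actually faces the beam. Forty seconds can give very different thicknesses depending on needle distance and orientation, and platinum applied before lift-out is partly spent during trenching and transfer. Cartilage also mills more slowly than cells, so the cap has to last longer.

I would work through these in order:

1. Recoat after attachment. If the section top is bare, give it about 20 seconds of GIS first, since polishing through it can groove the leading face and leave gaps in the front coat. This does not help in every lab, so check that it gives you a smoother face. Smooth the leading face at about 1 nA on a gallium beam, turn it towards the GIS, and aim for about 1 to 2 µm. Try three 30 second bursts, purging the line away from the sample first, then adjust by measured thickness. Much heavier coats can become lumpy or crack.
2. Reduce the exposure of the cap. A 50 pA finish is reasonable, but long polishing and repeated ion imaging both consume platinum. Reach about 1 µm at 300 pA and 400 nm at 100 pA, then polish briefly, monitoring with occasional SEM images at 2 to 3 kV. Check focus and stigmation at each current, since beam tails eat the front edge.
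3. Avoid thinning the front first. If the lamella is wedge shaped, the cap disappears while you chase the thick back. Use about 0.5 to 1° of overtilt and undertilt on the respective faces to keep them parallel.
4. Remove frost and debris before coating. Platinum over a dirty or rough surface breaks through locally or flakes off.

To tell these apart, save an SEM image after coating, at 1 µm and at 400 nm. A cap that is already thin at 1 µm points to coverage, while a healthy one that then recedes evenly points to exposure. A thin front with a thick back means geometry, and notches or sudden loss mean a poor surface.

If the cap starts failing, stop and accept 250 nm, or narrow the window to where it is intact. Any rescue coat is best applied while the section is still about a micron thick, so that you can mill the deposit off both faces.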